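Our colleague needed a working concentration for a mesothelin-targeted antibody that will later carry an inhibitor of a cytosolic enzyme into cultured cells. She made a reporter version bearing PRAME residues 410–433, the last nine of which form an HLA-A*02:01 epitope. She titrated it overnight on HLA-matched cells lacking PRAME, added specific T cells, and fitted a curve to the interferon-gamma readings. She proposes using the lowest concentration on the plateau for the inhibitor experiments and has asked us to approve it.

T cells respond to displayed epitope whether or not it ever passed through the cytosol. This reporter ends at the epitope's C-terminal anchor, so it can load MHC-I from the medium. Her curve may largely describe that process, and the chosen concentration could deliver very little inhibitor.

Approval should wait for a new construct. She should keep the upstream flank and extend the native sequence to about residue 446–449, giving a tail of 13–16 residues. A token extension will not do: fewer than seven residues can block outside loading yet yield no presentation, probably because the proteasome removes them poorly.

That guidance comes from another epitope on one antibody platform, so she should screen several tails at 0.2–1 µM. The best is the strongest that stimulates T cells after 18 hours on targets at 37 °C, but not after 3 hours at 4 °C. Once an escape-deficient carrier and HLA-matched mesothelin-negative cells both give background, she can repeat the titration and use it to guide dosing.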